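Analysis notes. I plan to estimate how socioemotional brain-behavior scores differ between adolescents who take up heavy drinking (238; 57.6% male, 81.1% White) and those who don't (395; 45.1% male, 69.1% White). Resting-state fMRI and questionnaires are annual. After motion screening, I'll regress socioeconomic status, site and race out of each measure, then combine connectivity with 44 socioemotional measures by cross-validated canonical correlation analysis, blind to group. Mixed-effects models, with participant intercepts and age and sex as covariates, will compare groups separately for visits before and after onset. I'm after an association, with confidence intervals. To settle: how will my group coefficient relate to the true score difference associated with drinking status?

Let's start with the imbalance: our heavy drinkers are about 12 percentage points more often male and White. Could that masquerade as a drinking difference? Unadjusted, a half-standard-deviation sex or race effect would contribute roughly 0.06 standard deviations. But we include sex in the model and remove race from every measure, so only a much smaller remainder could leak through.

Now we turn the worry around. Because we regress out race without group in that model, we also remove the share of the true group difference that travels with race. The coefficient shrinks by approximately the fraction of group membership that the removed covariates explain. Your percentages give a race-group correlation of about 0.13, so we lose roughly 2%. Site and socioeconomic status probably add a few percent. To lose even a fifth, we would need a multiple correlation near 0.45, far beyond the imbalance shown. Regressing group on those three covariates gives us the actual figure.

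So we should expect each coefficient to be close to the true covariate-adjusted score difference for that period, with the same sign and probably a few percent of shrinkage towards zero. That should be small beside the confidence interval, and we can report the association as planned.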